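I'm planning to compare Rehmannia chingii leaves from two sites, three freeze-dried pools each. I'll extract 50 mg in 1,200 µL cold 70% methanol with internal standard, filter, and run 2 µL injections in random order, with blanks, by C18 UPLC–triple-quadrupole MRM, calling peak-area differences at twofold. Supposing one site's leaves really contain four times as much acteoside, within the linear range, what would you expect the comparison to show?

My first expectation is that the richer site will give about four times the acteoside peak area. You're extracting the same dry mass in the same volume, injecting equal amounts and staying within the linear range, so area should follow content.

Could the instrument's response wander enough to hide that? Electrospray sensitivity does drift, and injections vary, but over a short run like this I'd expect changes of roughly 5–20%. To drag a fourfold difference below your twofold cutoff, the response would have to be halved selectively for the richer site's samples. Random order makes it unlikely that drift would line up with site, and the internal standard lets you see and correct changes in injection volume or overall sensitivity. Even if every rich sample read 20% low and every poor sample 20% high, with no correction, you'd still get 4 × 0.8/1.2, or about 2.7-fold. So ordinary drift is too small to change the call.

I'd expect acteoside to come out clearly higher at that site, with a ratio of mean peak areas near four, or a log₂ fold change near 2. The three pools will scatter somewhat around each site's mean, but the difference should comfortably pass your twofold threshold.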